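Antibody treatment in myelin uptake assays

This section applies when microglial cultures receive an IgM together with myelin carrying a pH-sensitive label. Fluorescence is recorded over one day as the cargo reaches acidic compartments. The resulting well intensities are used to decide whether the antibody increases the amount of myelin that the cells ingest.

1. Plate vehicle (V), isotype (C) and test (T) conditions together, all with cells and myelin. Isotype IgM can lower uptake, flattering an inactive antibody.
2. Report background-subtracted T/V, C/V and T/C, with log-based confidence intervals across at least three independent experiments, because runs vary.
3. Require the T/V interval to exceed 1 before claiming stimulation, because vehicle represents basal uptake.
4. Require T/C to pass too before claiming specificity, because any IgM might share the effect.
5. Examine C/V every time, because suppression is documented for only one control product.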